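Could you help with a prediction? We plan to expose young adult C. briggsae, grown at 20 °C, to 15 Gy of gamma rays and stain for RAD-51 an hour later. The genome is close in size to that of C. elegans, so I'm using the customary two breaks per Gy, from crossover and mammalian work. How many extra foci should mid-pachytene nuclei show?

Your factor is travelling a long way from where it was set, and factors tend to make new cases look like old ones. Swabs nearly match contact plates for counting bacteria on steel, yet recover far fewer on copper, probably because injured cells die in handling. Mammalian cells and crossovers are your steel, so the calculated 30 extra foci may be high, and a shortfall could pass for a species difference.

In C. elegans itself, the gain can be only about 0.7 foci per Gy, giving totals near 12 at 10 Gy and 25 at 30 Gy. The reason is unresolved, and reports vary between labs. I'd therefore suspect about ten extra foci. Check with 0, 10, 20, 30 and 45 Gy, six gonads each, and choose your dose from those counts. If you go higher, examine focus positions too, since 60 Gy alters them in C. elegans.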